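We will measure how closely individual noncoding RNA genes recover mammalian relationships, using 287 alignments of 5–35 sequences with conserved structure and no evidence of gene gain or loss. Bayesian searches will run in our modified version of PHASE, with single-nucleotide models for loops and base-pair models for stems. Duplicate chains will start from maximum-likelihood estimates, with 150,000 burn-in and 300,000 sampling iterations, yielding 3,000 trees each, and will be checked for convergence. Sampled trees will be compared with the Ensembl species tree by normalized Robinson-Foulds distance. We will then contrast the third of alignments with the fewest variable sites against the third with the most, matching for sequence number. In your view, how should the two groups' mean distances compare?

Let's start with what one sampled tree represents. Where an alignment contains substitutions supporting a branch, that branch appears repeatedly in the posterior. Where it contains none, the chain still returns a resolved tree, but wanders among the possible arrangements. Most arbitrary arrangements disagree with the species tree, so little information gives us a large Robinson-Foulds distance, even if the gene's true history matches perfectly. Noncoding RNAs are often short, and paired sites change together, so our least variable third will have very little to work with.

Could the modified software or the substitution models produce the disagreement instead? They could contribute, and agreement between duplicate chains would not expose a shared error. But both groups pass through the same machinery. To reverse the comparison, we would need a fault that steers informative alignments so badly that they do worse than nearly uninformative ones. Nothing here suggests that, and separate stem and loop models suit these molecules. Such errors matter more for the absolute distances than for their order.

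We should also ask whether the most variable genes are saturated or misaligned. A few may be, but within mammals, and with conserved structure, additional variation should mostly add usable signal. Real discordance from incomplete lineage sorting will affect short branches in both groups, with little reason to outweigh that gain. Matching for sequence number removes the main remaining imbalance.

So we expect the third with the fewest variable sites to have the higher mean normalized distance, and the third with the most to lie closer to the species tree. Both will probably remain well above zero, since one short gene rarely resolves all mammalian relationships. We should read the extra distance in the conserved group mainly as uncertainty about the tree.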